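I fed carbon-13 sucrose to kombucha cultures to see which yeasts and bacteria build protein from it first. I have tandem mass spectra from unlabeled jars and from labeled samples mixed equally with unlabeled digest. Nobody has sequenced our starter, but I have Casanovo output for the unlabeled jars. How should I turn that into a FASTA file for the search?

Pool the predictions and write only those scoring above 0.99 to the file. Weaker ones include incorrect sequences with the same mass as real peptides, which can capture their spectra while still beating decoys. Dropping those hits afterward leaves the real peptides unidentified, so early strictness can gain more than it costs. Search without cleavage at a 1% false discovery rate. Since the best threshold for kombucha is uncertain, redo the whole search at several, and keep the one giving the most labeled peptides that recur across samples and match plausible reference proteins.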